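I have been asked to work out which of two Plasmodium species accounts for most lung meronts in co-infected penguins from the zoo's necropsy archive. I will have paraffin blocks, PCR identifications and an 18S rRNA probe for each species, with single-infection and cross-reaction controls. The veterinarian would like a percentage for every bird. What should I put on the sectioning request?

My percentages need a denominator that includes all the meronts. Adding the species counts is tempting, but the controls only tell me that each probe labels the right parasite. In blackbirds with both P. matutinum and P. vaughani, probes that pass those controls can together label fewer meronts than a genus probe. That knowledge covers one probe pair and one chromogenic protocol. Whether it carries over to penguins is open, so I should check every specimen before naming a leading species.

First, I will request four consecutive sections, each 1–2 µm thick.

Second, I will hybridize them in a single run, with the genus probe on the outer two and one species probe on each inner section. I can start with 1 ng of probe per 100 µl overnight at 40 °C.

Third, I will count several matching regions, calling the species counts A and B and the average genus count G. The difference between the outer sections shows me how much scatter to allow.

Fourth, I will compare A + B with G. Close agreement with plenty of meronts lets me use A/(A + B). A sum above G sends me back to check cross-hybridization and genus staining. A handful of meronts settles nothing.

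If the sum is consistently low beyond that scatter, I will report 1 − (A + B)/G as unassigned. The first species' share then runs from A/G, if none of the leftovers are its own, to 1 − B/G, if all are. I cannot tell from the gap whether the probes are insensitive or those meronts lack their targets. The arithmetic survives either way, provided that the species probes are specific and the genus probe catches essentially everything.

This range is the first thing to try, though it has not been shown here to perform well in tissue. For birds with a gap, I will send the range and name a predominant species only if its minimum share is clearly over half.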